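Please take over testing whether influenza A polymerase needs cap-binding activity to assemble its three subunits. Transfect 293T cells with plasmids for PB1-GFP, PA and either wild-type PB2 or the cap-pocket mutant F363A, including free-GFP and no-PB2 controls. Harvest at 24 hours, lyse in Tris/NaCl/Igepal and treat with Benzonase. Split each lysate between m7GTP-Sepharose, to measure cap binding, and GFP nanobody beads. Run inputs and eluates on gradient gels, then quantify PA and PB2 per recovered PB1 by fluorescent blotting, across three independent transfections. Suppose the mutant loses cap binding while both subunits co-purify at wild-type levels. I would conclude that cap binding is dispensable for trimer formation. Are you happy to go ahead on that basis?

The polymerase subunits have up to a day to fold and meet inside the cells, then spend a few hours in dilute detergent lysate. They could separate or exchange partners during that time, but PB1 holds PA and PB2 through tight protein interfaces that ordinarily tolerate salt and Igepal. Dilution also works against fresh assembly, so the lysate is unlikely to repair a substantial defect that existed in the cell.

Benzonase strips away accessible RNA, which would matter if RNA held the trimer together. The subunits associate without it, however, and digestion usefully removes indirect bridges. The enzyme cuts phosphodiester bonds within nucleic acids, so the immobilised m7GTP should survive. Released cellular caps could compete with the resin, but they should be heavily outnumbered by its ligand.

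The polymerase also never encounters viral promoter RNA here, so it may favour conformations that bind cap weakly. This would undermine the comparison if wild-type PB2 failed to bind the resin. The proposed outcome, though, is a loss relative to wild type handled identically, and the inputs will distinguish that loss from poor mutant expression. Some resin-bound PB2 may be unassembled, but it carries the same pocket as PB2 in the trimer.

Recovery of both partners could in principle reflect separate PB1–PA and PB1–PB2 dimers. They bind mainly at opposite ends of PB1 and do not compete, so a switch to dimers that leaves both ratios unchanged is implausible. Free GFP controls for sticking to the tag or beads, while the no-PB2 sample shows what is recovered without that subunit.

I would go ahead as planned. If the mutant loses cap binding while PA and PB2 co-purify normally, I would be fairly confident that cap binding is dispensable for trimer formation in these cells, with little risk that handling produced the result.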